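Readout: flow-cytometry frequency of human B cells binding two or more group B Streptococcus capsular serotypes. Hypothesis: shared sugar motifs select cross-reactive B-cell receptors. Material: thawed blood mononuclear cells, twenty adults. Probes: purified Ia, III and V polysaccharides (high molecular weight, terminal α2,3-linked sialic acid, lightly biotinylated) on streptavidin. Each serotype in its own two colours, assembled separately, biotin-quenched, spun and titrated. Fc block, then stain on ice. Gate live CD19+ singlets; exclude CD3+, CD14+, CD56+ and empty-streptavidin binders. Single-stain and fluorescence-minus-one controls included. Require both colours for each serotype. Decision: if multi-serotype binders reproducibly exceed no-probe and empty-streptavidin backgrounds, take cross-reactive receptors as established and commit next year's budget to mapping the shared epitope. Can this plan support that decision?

If shared motifs select cross-reactive receptors, you should find B cells carrying both colours of two or more serotypes, reproducibly and above background. The question is whether you would find them without such receptors.

Fluorochrome-specific cells should fail your two-colour requirement, and streptavidin binders are excluded. Separate assembly and biotin quenching limit mixed probes, while spinning and your singlet and viability gates deal with aggregates, doublets and dead cells. Your staining controls address spillover. So the events would probably be real B cells binding real polysaccharide.

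But nothing yet shows what they bind it with. All three probes are large, multivalent displays of α2,3-linked sialic acid, and B cells carry sialic-acid-binding lectins. CD22 strongly prefers α2,6 linkages, so it is an unlikely culprit. However, Siglec-9 can recognize these capsules, and it and other Siglecs, such as Siglec-5, can occur on B cells. Even weak binding could hold a polymer with so many repeats. A lectin-bearing subset would take up several serotypes in both colours, ignore empty streptavidin, resist Fc block and recur across donors. That is exactly your success criterion, and twenty adults would only reproduce the ambiguity.

Would desialylated probes settle it? Not cleanly, because sialic acid also shapes antibody epitopes on these capsules, so either explanation could predict loss of staining. The discriminating test is whether the specificity travels with the immunoglobulin once it is separated from the cell.

As it stands, then, the plan can count multi-serotype binders but cannot establish cross-reactive receptors. Sort single binders from several donors, express their paired heavy and light chains, and test the antibodies against each unbiotinylated polysaccharide, using a multivalent format to retain weak binding and irrelevant antibodies as controls. Commit the mapping budget only if individual antibodies bind two or more serotypes.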